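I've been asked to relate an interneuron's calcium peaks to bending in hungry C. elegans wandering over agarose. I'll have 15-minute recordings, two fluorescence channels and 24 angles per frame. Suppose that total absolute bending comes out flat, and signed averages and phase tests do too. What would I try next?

None of those measures distinguishes kinds of movement, and a whole can hold steady while its ingredients change places. Dendritic cell counts do this during depletion in inflamed lungs, where inflammatory cells increase enough to cover the loss of conventional ones.

My two ingredients are undulation and turning, and one tends to wane as the other grows. A real shift could vanish from the total, have no consistent side or phase, and get written up as nothing.

So I'll split posture using eigenworms, the principal components of pooled wild-type shapes. The first two give undulation, and everything left gives turning. I'll sum absolute angles for each, keep forward crawling only, and average both amplitudes around peaks in one- to two-second windows. Both may prove flat, but I'll plot them before reporting a null.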